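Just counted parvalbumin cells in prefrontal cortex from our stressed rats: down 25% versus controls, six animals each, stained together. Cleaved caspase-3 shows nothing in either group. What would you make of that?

My best bet is reduced parvalbumin expression, with surviving cells falling below your detection threshold even though the controls stained well. Negative caspase-3 cannot exclude earlier death, though, because apoptotic cells are cleared quickly.

1. Measure intensity per cell in your existing images, blinded. A shift toward dimmer cells supports downregulation. Check that atlas levels and layers match, and that one rat isn't driving the difference.
2. Try stronger retrieval or signal amplification on stressed tissue, with a no-primary control, then stain both groups that way. A shrinking gap suggests you were missing dim cells.
3. Costain spare sections for parvalbumin and WFA, which labels the nets around many of these neurons. Stable net counts with more parvalbumin-negative cells inside suggest survival, although stress can alter nets too.
4. If both fall, count Gad1-positive cells by in situ hybridization and check an earlier time point for death, including a caspase-3 positive control.

For now, report it as fewer parvalbumin-immunoreactive cells.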